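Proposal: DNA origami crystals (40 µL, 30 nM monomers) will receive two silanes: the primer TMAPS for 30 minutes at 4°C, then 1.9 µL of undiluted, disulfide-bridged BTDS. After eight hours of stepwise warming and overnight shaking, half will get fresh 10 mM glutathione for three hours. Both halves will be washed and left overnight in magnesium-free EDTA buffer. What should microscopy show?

Review: One might fear mistaking poor coating for successful cleavage, but the unreduced half distinguishes them. Using two silanes also raises the question of competition, since a fast network builder can dictate a material's properties before a slow one joins. Tetraethyl orthosilicate (TEOS) probably does this when coatings resist glutathione despite a fivefold excess of BTDS. Results with such blends are inconsistent across labs, so each needs checking.

That problem requires a rival precursor, however, and this recipe has none. TMAPS only primes the DNA, and BTDS takes the place of TEOS completely, with the generous dose and time that its slow growth needs.

Expect the unreduced crystals to remain intact and the reduced ones to disassemble once magnesium is removed. Go ahead with 1.9 µL of BTDS, gradual warming and overnight shaking as written.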